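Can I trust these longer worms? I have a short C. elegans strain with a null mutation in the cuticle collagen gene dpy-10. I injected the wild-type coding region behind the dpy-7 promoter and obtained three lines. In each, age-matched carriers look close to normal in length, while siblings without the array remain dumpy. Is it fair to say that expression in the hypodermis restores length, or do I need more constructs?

Results like yours arise when the hypodermis supplies a missing collagen while new cuticle is being built. Your reading is fair. Collagen promoters become risky when they drive a Smad, where they may give no length rescue alone, possibly because their activity cycles with molts. That calls for trying elt-3 and pharyngeal combinations, although experience varies and needs checking locally. Your cargo is itself a cuticle collagen, so dpy-7 is a suitable driver. Keep it, confirm the difference between measured carriers and siblings in each line, and report hypodermal rescue.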